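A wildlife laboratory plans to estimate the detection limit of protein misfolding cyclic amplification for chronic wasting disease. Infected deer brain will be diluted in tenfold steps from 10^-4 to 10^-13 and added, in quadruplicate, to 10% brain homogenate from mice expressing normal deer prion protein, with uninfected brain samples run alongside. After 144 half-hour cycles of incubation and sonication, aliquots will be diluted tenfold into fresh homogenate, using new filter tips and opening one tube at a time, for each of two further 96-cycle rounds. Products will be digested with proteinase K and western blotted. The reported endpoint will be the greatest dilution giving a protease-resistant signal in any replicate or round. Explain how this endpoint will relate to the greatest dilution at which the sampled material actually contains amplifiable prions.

The obvious reading is that the endpoint marks the last dilution at which at least one tube received an amplifiable prion seed. Concentrated samples should turn positive early, weaker ones in later rounds, and near the limit only some of the four replicates should respond, because seeds are then so scarce that some aliquots contain none.

Carryover could undo this. The method can amplify a minute trace from a strongly positive tube as readily as a genuine seed, and since any positive in any round counts, one such event could extend the endpoint by a tenfold step or more. For that to happen, material would have to pass between tubes despite the fresh filter tips and the opening of only one tube at a time, which address the main routes of transfer. To mislead the laboratory, it would also have to spare the uninfected samples, which go through the same sonication and transfers. Appreciable carryover would tend to produce positives among those controls and scattered across the highest dilutions, regardless of dose. The controls would likewise reveal any tendency of the substrate to convert spontaneously. They cannot exclude a single rare event, but nothing in this design gives a particular reason to expect one.

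The straightforward reading therefore holds. With negative controls and an orderly fall in positive replicates, the endpoint should approximate the greatest dilution whose sampled aliquots contained prions amplifiable under these conditions. Its resolution is roughly one tenfold step, and chance sampling may shift it by a step between runs. Because one positive replicate is enough, it describes the furthest dilution detected, and detection in all four replicates will usually require a more concentrated sample. If 10^-13 is still positive, the series has not reached the limit.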